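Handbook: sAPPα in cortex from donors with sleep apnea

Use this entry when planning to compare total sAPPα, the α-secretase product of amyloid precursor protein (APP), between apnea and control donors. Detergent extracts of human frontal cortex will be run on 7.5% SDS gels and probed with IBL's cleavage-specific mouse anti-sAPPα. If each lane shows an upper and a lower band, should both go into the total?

Yes, add them together. A lower band needs different handling when these extracts are probed with Millipore's rabbit antibody against APP's Kunitz protease inhibitor (KPI) domain. That reagent detects an unidentified protein near 100 kDa, which does not align with cleaved KPI-containing APP. Your blot uses the IBL antibody, which does not detect that protein.

1. Load 30 μg of protein per lane and probe at 1:100, placing both donor groups on each gel so that gel differences do not mimic group differences.
2. Measure the upper band, because it contains sAPPα from the splice forms that carry KPI.
3. Measure the lower band, because it is sAPPα from APP695, the splice form without KPI. Leaving it out would discard part of your target.
4. Subtract local background from each band, sum the two, and divide by the lane's loading measurement to correct for unequal loading.

Report the normalized sum as total sAPPα in the extract, and proceed with the apnea versus control comparison.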